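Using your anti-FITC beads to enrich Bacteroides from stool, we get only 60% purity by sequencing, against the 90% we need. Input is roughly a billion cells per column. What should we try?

My best bet is that other bacteria are being carried along in clumps or trapped in the column. Disperse the sample well, filter through 30 to 40 µm mesh and load about 10^8 cells in cold PBS with 0.5% BSA and 2 mM EDTA. Wash three times, then run the eluate over a fresh column. That second pass clears trapped cells, at some cost in yield.

If purity stays low, consider these causes:

- Other species may adhere to Bacteroides through surface proteins, resisting filtering and washing. After bead binding, wash in protein-free buffer and try 0.25% trypsin-EDTA for 15 minutes at 37 °C before loading. Your antigen may be sensitive, so compare purity and recovery with an untreated half, and shorten the digestion if recovery drops.
- The FITC antibody may bind other taxa. Titrate it downwards and wash twice before adding beads.
- The beads may stick nonspecifically. Block with 1 to 2% BSA for 15 minutes and try half the bead volume.
- Sequencing may understate purity through extraction bias or reagent DNA. Include a mock community and an extraction blank.

To tell these apart, split one sample between your current protocol, the two-column version and beads without antibody, then check the eluates by microscopy or flow cytometry with a red DNA stain. Many FITC-negative cells indicate carryover, while substantial recovery without antibody indicates trapping or sticky beads. If nearly everything is FITC-positive but particular unwanted taxa are enriched over the input, suspect cross-reactivity once microscopy rules out mixed clumps, which count as single positive events in cytometry.

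Persistent cross-reactivity needs a preadsorbed or different antibody. If staining is specific but you still fall short of 90%, finish by flow sorting the eluate.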